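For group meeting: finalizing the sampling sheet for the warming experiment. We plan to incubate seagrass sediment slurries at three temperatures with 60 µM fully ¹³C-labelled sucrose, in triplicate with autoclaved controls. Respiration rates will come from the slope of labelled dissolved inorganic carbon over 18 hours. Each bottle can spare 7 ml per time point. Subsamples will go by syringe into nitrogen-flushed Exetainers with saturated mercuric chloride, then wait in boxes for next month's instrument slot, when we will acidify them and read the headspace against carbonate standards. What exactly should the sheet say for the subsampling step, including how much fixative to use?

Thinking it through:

The usual seawater dose is 0.02 to 0.05% saturated mercuric chloride by volume, only a few microlitres here. The stock is roughly 0.26 M, so that gives about 50 to 130 µM mercury, normally enough to stop respiration.

Could your samples stay alive anyway? Seagrass sediment is often sulfidic, and a slurry can hold hundreds of micromolar to millimolar sulfide, plus iron sulfides and organic particles. These would precipitate or bind that much mercury. Surviving cells would then have a month with the leftover sucrose, initially 720 µM labelled carbon, and nitrogen wouldn't stop fermentation or sulfate reduction. Early samples contain the most unused substrate, so they could gain the most label, flattening your slopes and blurring the temperature effect. Autoclaved controls would look fine regardless.

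Leakage worries me much less with sound septa, and carbon dioxide entering the headspace is retained because you acidify in the same vial. Failed preservation is the substantial risk, though I can't be certain without your sulfide concentration. I'd therefore remove the particles and raise the dose. Adding 200 µl to 6 ml gives about 8 mM mercury, which should exceed dissolved sulfide unless the slurry is exceptionally sulfidic.

The sheet should say: "Preload a 12 ml Exetainer with 200 µl saturated mercuric chloride, cap and flush with nitrogen. Withdraw 7 ml of mixed slurry. Immediately pass it through a 0.2 µm syringe filter with an integral prefilter, injecting 6 ml of filtrate through the septum without venting. Record the time and actual volume, invert to mix, and store dark at 4 °C. Prepare standards with matching liquid, headspace and fixative volumes. Handle vials and sharps as mercury waste."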